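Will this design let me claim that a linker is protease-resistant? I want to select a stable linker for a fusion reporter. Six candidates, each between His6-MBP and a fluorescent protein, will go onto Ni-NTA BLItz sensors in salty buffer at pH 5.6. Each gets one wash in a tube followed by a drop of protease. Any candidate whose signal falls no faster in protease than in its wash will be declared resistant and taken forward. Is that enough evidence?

Your reference slope comes from the first wash after loading. For these fusions near pH 5.5, signal falls in that tube wash and stops falling in a following drop. Your threshold is therefore too generous, and a slowly cleaved linker could pass as resistant.

Load each candidate at 14 µM for 60 seconds in a 4 µL drop. Wash for 60 seconds in a 250 µL tube, then 30 seconds in a 4 µL drop of reaction buffer, and digest in a 4 µL drop. Keep both washes, since the flattening may owe something to the drop or simply to loose protein being gone.

Most importantly, give each candidate a buffer blank and an inactive-protease control with identical steps. Confirm that these stay nearly flat, and subtract the matched blank if they decline. Include a known cleavable linker to show that the enzyme works.

Take forward the candidates that track their own controls while the cleavable linker clearly falls, and describe them as showing no detectable cleavage under your assay conditions.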